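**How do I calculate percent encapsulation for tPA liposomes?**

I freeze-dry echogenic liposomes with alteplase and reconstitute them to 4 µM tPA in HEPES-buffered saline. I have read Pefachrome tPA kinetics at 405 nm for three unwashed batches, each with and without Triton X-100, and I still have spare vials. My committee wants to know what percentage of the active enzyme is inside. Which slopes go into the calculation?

**Best answer:** You need two more conditions. Enclosed tPA in these liposomes can cleave small peptide substrates, so subtracting intact from lysed activity can count it as external and even return zero. The protein inhibitor PAI-1 is kept out, so use it to silence the exposed enzyme.

Prepare four equal-volume tubes with buffer (A), PAI-1 (B), 0.5% Triton (C), and Triton followed by PAI-1 (D). Use a two- to fourfold molar excess of active inhibitor over total tPA, allowing five minutes at room temperature per addition. Dilute into the linear range with buffer containing 1 mg/mL BSA, and read blank-corrected initial slopes.

**The enclosed percentage is 100 × B/A.** Activity in B may look like failed inhibition, but if it resists additional PAI-1 and collapses in D, it is your measurement. Report 100 × D/C as background, and confirm that free tPA is almost fully inhibited.

Results vary between labs, so compare C with A after correcting for Triton's effect on free tPA. If C is clearly higher, use 100 × [1 − (A − B)/C] with the corrected C.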